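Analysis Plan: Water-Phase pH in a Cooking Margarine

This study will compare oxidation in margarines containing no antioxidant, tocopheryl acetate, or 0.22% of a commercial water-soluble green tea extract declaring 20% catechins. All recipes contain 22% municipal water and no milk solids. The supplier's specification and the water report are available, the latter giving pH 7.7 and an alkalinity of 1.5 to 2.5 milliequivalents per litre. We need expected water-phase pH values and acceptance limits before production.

We will predict pH from the complete tea preparation. A calculation from catechins, whose pKa values are near 8, would suggest pH 6 to 7 and could be two or more units too high. It omits four fifths of the powder, which may contain acid to keep the catechins stable.

1. We will check the specification for acidulants, carriers and solution pH, treating the low catechin content as a sign of a formulated blend.

2. We will divide dose by water fraction. Here 2.2 g/kg divided by 0.22 gives about 10 g/L.

3. We will provisionally expect a pH in the low fours for the tea recipe, and little change with oil-soluble tocopheryl acetate. The tea estimate rests on narrow evidence, and supplier acidification is unconfirmed. Another brand or very alkaline water could give a much smaller drop.

4. We will dissolve 1.00 g of our lot in 100 mL of process water and read it with a calibrated meter. This is the deciding measurement, and it will replace the provisional estimate before any limits are set.

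5. To cover changes in the supply, we will dissolve another 1.00 g in 100 mL of distilled water. If it starts below pH 4.5, we will titrate to 4.5 with 0.0100 mol/L sodium hydroxide. Each millilitre represents 0.1 milliequivalents per litre. A demand above the water's alkalinity predicts a pH below 4.5. A smaller demand, or a starting pH above 4.5, predicts a higher value. We will check both ends of the alkalinity range.

6. We will melt each finished margarine at 80 °C until it separates, draw off the water and measure it at room temperature beside the extract-free control.

7. If the extract lowers the pH, we will add an extract-free batch acidified to match. Acidity affects metal solubility and catechin stability, so the tea's antioxidant effect will be judged against this batch as well as the plain one.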